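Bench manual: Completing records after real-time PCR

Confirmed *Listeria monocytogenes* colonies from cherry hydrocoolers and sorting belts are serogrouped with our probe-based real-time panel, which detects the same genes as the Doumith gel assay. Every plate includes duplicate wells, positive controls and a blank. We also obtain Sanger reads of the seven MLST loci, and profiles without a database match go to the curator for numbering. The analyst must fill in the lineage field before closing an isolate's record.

1. Enter the panel result as a serogroup only. The ORF2819 signal behind a IIb call usually comes from lineage I, but it can come from lineage III, which is sometimes abundant in fruit facilities. Clean duplicates and controls cannot distinguish them, because the target is present in both.
2. Search the allele profile. A recognized type of known lineage needs no further analysis, and a six-of-seven match to a member of an established clonal complex normally settles lineage too.
3. Flag unresolved IIb records "novel ST, lineage unconfirmed (I or III possible)." Being new does not itself establish either lineage.
4. Join the seven Sanger sequences in a fixed order and align them with references for lineages I through IV. Make a neighbor-joining tree and enter the lineage of the cluster that clearly contains the isolate. This overrides the panel because seven genes track descent better than one marker's presence.
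5. Order a genome if the branch is poorly supported or individual loci point to different lineages, since the core genome gives finer resolution.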